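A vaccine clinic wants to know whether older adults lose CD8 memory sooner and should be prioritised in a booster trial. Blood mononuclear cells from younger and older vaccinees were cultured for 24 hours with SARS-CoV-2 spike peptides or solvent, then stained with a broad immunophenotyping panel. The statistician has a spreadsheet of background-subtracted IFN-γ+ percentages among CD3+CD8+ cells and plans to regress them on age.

**What besides memory could produce an age slope?**

By 24 hours, IFN-γ from specific cells activates mucosal-associated invariant T (MAIT), γδ and NK cells. MAIT cells are mostly CD8+, and their abundance changes with age.

**Would solvent subtraction or CD69 gating protect the regression?**

Neither would. These bystanders respond only where peptide has triggered true responders, and they also express CD69.

**What should precede the prioritisation decision?**

Remove TCRγδ+ and Vα7.2+CD161-high events from live CD3+ cells, regate CD8, subtract identically gated controls and refit. Without those markers, restimulate spare cells for about eight hours.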